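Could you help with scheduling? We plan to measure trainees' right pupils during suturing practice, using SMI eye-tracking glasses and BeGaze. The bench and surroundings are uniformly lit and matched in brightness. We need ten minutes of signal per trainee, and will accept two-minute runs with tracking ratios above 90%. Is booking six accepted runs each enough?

Brightness changes with head movement are the usual concern, but your matched surroundings cover that. I'm more interested in your converting a percentage into minutes. A tally that overlooks normal interruptions also overlooks any breakdown mistaken for one.

If the glasses slip and the lost stretch is logged as a blink, six runs could deliver well under ten minutes, and you'd find out after the trainees had left.

On SMI's remote RED250, blink time doesn't lower the ratio, and blinks apparently have no upper limit, so even 98% can hide the loss of a third of one eye's data. For glasses this is only a suspicion, so pilot before booking. Count raw right-eye samples with a positive diameter and no blink label, divide by the sampling rate, and compare with the time the ratio implies. Drop runs containing a blink over five seconds. Then book enough runs to reach 600 directly counted seconds.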